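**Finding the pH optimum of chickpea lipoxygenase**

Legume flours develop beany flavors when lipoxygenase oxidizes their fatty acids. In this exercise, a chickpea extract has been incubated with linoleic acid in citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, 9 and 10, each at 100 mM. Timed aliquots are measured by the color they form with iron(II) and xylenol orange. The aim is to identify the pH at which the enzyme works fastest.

Seven reaction conditions require seven standard curves. Although the FOX reagent makes every well strongly acidic, its sensitivity still depends on the original buffer and pH. Across Tris from pH 8 to 10, it can roughly double, so a shared curve may create a false alkaline optimum that replicates perfectly.

Prepare hydroperoxide standards and a blank in each reaction buffer, matching both batch and concentration. Use freshly made reagent containing 440 mM perchloric acid, 2.0 mM ferrous sulfate and 0.29 mM xylenol orange in 9:1 methanol/water. Dispense 150 µL onto 30 µL of each standard, aliquot or enzyme-free control. After 15 minutes at room temperature, record the absorbance at 570 nm.

Determine each curve's slope within its linear range, which ends near 100 µM for cumene hydroperoxide. Product concentration equals the sample's absorbance minus its control's, divided by the slope for that condition. Locate the optimum using only rates derived from these concentrations.

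The effect is unexplained and has been characterized only with cumene hydroperoxide, so verify each curve with a known quantity of the linoleic product.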